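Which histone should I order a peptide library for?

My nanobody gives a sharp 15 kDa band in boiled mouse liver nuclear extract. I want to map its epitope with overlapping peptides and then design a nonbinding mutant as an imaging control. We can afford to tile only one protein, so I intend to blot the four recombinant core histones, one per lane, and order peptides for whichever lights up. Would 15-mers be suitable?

Hold the order until you know that one chain is enough for binding. Even with boiled samples, a nanobody can produce one sharp band while recognizing only the H2A–H2B heterodimer, probably because the overlapping histones pair up again on the membrane. Your four lanes would then be empty, and peptides would be unlikely to reproduce the epitope.

1. On a 15-well gel, put ladder and extract in lanes 1 and 2. Load H2A, H3, H2B and H4 in lanes 3–6, so spillover cannot unite partners.
2. Put H2A with H2B in lane 8, H3 with H4 in lane 9, and all four in lane 10. Lanes 13–15 take ladder, extract and all four. Fill spare wells with sample buffer.
3. Use assembled complexes or equimolar mixtures. Start around 0.5–1 µg per histone, identical alone and combined, and adjust to match the histone staining of your reactive extract.
4. Reuse your gel and transfer settings, since sharper separation could pull partners apart. Stain with Ponceau and cut through lane 13. Probe the large piece with nanobody, and give the small piece only detection reagents.
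5. Compare each mixture with its ingredients. If only the complete mixture reacts, drop one histone at a time.
6. Confirm a reactive pair by overlay. Blot each member separately, incubate duplicate strips with soluble partner or buffer, wash and probe. Only partner-treated strips should react.
7. Run an ELISA on singles, dimers, H3–H4 tetramers and nucleosomes, coating dilutions from 10 µg/mL. Include an irrelevant nanobody, and verify coating with conventional histone antibodies.

If a lone histone reacts, tiling it with 15-mers is reasonable. If a pair is required, mutate surfaces of the assembled complex instead, remembering that contacts could lie on one or both chains. If complexes fail too, consider modifications, variants or other proteins. The precedent is a single nanobody, so I cannot give you odds.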